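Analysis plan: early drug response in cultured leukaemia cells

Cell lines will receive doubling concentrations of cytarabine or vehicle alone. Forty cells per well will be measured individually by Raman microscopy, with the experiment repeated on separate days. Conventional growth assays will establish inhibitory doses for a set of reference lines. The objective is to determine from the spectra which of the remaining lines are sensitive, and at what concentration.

The unit of classification will be the cell. In antibiotic-treated E. coli, responders can move either way along a shared spectral signature while other cells remain unaltered. Should these lines behave similarly, well averages would understate sensitivity, and a linear model could not separate both extremes from the unaltered centre.

Each corrected, normalised spectrum, including vehicle spectra, will have the vehicle mean for its line and day subtracted. Histograms of leading principal component scores will be inspected for spread in both directions, and neither tail will be removed as outliers.

A radial-kernel support vector machine will be trained on full difference spectra from sensitive reference lines, contrasting vehicle with inhibitory doses. Kernel width and cost will be selected within training folds. A well will count as responding when more than half its cells are classified as affected, and the dose at which this begins will be reported.

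Transfer to mammalian cells is unproven. We will therefore check calls against growth assays on withheld lines and days, and prefer a linear model of well averages if it performs equally well.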